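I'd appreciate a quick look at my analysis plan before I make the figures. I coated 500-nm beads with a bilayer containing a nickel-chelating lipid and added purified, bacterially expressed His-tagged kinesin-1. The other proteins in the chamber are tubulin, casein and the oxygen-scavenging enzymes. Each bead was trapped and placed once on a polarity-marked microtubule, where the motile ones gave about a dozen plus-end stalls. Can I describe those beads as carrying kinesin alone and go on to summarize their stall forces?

Go ahead and describe the motile beads as kinesin-only, using the recordings you already have.

A run of one-way stalls is ambiguous when beads have been exposed to a mixture of motors, such as a brain preparation. Dynein can then sit out of reach of the microtubule, and finding it means lifting the bead, releasing it to tumble, and placing it again. The only motor in your chamber is purified kinesin made in bacteria, which have no dynein. There is no opposing motor for another orientation to uncover.

For the figures, apply one definition of a stall throughout, with a fixed minimum plateau duration. Convert each plateau to force by multiplying displacement from the trap center by the calibrated stiffness. Plot the distribution along with per-bead summaries, and give the numbers of both beads and stalls. Calculate uncertainty across beads, since events from one bead share its motors.

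In the legend, say that the beads were prepared with purified kinesin-1 and moved toward the plus end. You need no additional trap time for that claim.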